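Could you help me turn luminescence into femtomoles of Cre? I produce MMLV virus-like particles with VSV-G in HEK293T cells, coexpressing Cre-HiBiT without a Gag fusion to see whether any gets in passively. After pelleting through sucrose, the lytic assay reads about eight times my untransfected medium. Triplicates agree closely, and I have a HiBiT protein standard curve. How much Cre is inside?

Hold off on the conversion, because those counts may not come from Cre. MMLV particles bearing VSV-G can produce light in this assay without any HiBiT. Untransfected medium cannot reveal that, and the background can replicate just as tightly as real signal.

1. Make three independent preparations with untagged Cre alongside your tagged ones, and pellet them identically.
2. Measure each by p30 ELISA.
3. Read them neat, 1:10 and 1:100 on one plate with buffer and standards.
4. Subtract buffer and, within the linear range, calculate S = T − U × (Pt/Pu). T and U are the tagged and untagged readings, and Pt and Pu are their p30 inputs.
5. Convert S to femtomoles only if it exceeds three standard deviations of the untagged preparations at that input. Otherwise, report Cre as undetected above particle background.

Confirm a weak positive with a Cre immunoblot. Saying it is inside also takes protease protection or fractionation. Include the untagged particles there too, since background from internal proteins could resemble protected Cre.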